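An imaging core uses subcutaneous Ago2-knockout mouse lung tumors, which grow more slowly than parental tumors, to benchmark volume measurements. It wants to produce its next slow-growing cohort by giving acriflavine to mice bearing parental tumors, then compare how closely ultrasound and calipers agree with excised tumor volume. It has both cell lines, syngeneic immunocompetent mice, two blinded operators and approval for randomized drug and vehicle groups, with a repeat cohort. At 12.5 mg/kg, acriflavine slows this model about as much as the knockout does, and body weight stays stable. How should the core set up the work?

The core needs tumors that grow slowly and can be measured in life and after excision. Whether acriflavine reproduces the biology of Ago2 loss has little bearing on that purpose, because each tumor is compared with its own excised volume. The essential requirement, that the drug slows this particular model at a tolerated dose, is already established.

Acriflavine inhibits HIF signaling and could alter vascularity or necrosis, and with them the ultrasound appearance. Volume, however, depends mainly on the outer boundary, which should remain distinct in a subcutaneous mass. Any difficulty in tracing it would appear as disagreement with the excised volume, which is what the study measures. Wasting could change the skin and fat caught between caliper jaws, but stable body weight makes that unlikely. The compound's yellow color might hint at allocation, yet it would tell an operator nothing about the reference volume.

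Size deserves somewhat more thought, since skin thickness contributes proportionally more caliper error in small tumors. A treated group could show poorer agreement simply by being smaller. The same would be true of knockout tumors, though, and an ordinary agreement analysis already displays error against size. A concurrent knockout arm would be justified if the aim were to attribute differences to mechanism, but here it would use more animals without improving the comparison of instruments.

The work should go ahead as proposed. Mice bearing parental tumors are randomized to 12.5 mg/kg acriflavine or vehicle, both blinded operators take ultrasound and caliper measurements, with the last set just before excision, and each method's bias and limits of agreement are reported against excised volume. The approved repeat cohort then shows how well those estimates reproduce.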